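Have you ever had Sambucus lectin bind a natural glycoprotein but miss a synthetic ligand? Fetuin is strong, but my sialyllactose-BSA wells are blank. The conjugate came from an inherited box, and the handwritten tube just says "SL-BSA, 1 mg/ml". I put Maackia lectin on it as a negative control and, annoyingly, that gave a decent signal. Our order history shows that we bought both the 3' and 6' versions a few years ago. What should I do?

Your tube is most likely the 3' version. Sambucus (SNA) prefers alpha-2,6-linked sialic acid, Maackia recognizes alpha-2,3, and fetuin carries both, so all three results fit. The Maackia signal also suggests that the conjugate coated properly.

To check, treat coated wells with an alpha-2,3-specific sialidase, such as the Streptococcus pneumoniae enzyme, for an hour at 37°C, alongside buffer-only wells. Loss of Maackia binding supports the 3' assignment. Treat fetuin too, where SNA binding should survive. Include plain BSA wells, because if Maackia binds those equally, its signal is background and tells you nothing about the tube.

SNA can miss a real 6' conjugate if loading is low, sialic acid has been lost in storage, or coupling has opened the glucose ring, and it generally prefers sialyl-LacNAc to sialyllactose. Those are worth pursuing only if the Maackia signal proves nonspecific or a known 6' conjugate also fails.

If you just need a working assay, skip the enzyme and buy fresh 6'-sialyl-LacNAc-BSA. Coat it at 5 µg/ml beside the old material and probe with both lectins, starting with SNA at 1 µg/ml. Human transferrin is a cheap alpha-2,6 positive control in the meantime. Mark the old tube "probably 3', unverified" and keep it out of anything you publish until it's confirmed.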